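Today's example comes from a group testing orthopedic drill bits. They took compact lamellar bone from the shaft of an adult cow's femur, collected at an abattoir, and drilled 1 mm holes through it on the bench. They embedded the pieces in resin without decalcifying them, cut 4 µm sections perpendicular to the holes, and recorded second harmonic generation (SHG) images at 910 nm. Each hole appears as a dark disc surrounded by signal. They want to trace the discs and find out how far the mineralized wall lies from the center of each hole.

Can they take the edge of the signal as the edge of the mineralized bone? Think about when that goes wrong. Where a living animal is laying down lamellar bone, a band of deep, unmineralized osteoid, roughly 8 µm wide, can cover the mineral. In thin undecalcified sections, we expect that band to outshine mature bone despite having few fibrils. Trace its outer edge and you put the mineral boundary too far out. On such a surface, you need a mineral map of the same section, registered to the SHG image.

Now, when were these holes made? They were drilled after death, through existing compact bone. No cell has had a chance to deposit anything on the walls. The bit cut collagen and mineral together, so both end at the same place, and ordinary tracing is right.

First, calibrate the pixel size with a stage micrometer. Second, set the gain so that the bone is clearly visible without saturating, and keep it fixed. Third, measure background in the empty resin inside the hole, and choose one threshold rule that separates it from the surrounding bone. Fourth, trace the wall and inspect the outline against a transmitted light image, since lamellae can look dim simply because of their orientation. Leave out loose debris, sectioning tears and places where the drill opened a natural vascular canal, because none of those is the drilled wall. Fifth, fit a circle to the outline and measure the distance from its center to the wall at regular angles. Report the mean radius and its spread for each hole.

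Finally, compare the bits across replicate holes, averaging the sections from each hole first. The group can answer its question with the images it already has, and a separate mineral map is unnecessary.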